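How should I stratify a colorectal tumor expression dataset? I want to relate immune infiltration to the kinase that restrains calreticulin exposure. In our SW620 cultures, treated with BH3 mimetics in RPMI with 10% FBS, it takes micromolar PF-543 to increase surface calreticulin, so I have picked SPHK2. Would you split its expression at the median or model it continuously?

Cells cultured in FBS receive sphingosine-1-phosphate (S1P) from the serum even when their own SphK1 is blocked. Your micromolar requirement therefore does not single out SPHK2. Model expression continuously, but settle the gene first.

Repeat the titration in 5% delipidated FBS beside ordinary FBS, using submaximal BH3 mimetics, and divide each signal by that medium's mimetics-only value. If 100 nM enhances calreticulin after delipidation, SPHK1 is your supported candidate, although tumors may behave differently. Serum masking is plausible but unconfirmed, so check that adding albumin-bound S1P weakens the effect.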